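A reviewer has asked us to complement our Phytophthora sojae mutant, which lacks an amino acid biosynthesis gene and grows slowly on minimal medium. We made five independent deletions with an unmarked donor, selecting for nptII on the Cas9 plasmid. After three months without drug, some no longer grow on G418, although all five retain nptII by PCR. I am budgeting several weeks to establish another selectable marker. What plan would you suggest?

You can probably use G418 again. Fresh nptII can confer resistance even when a fully silent copy remains in the genome. Choosing the recipient matters most, because a partly silent line produces many false positives.

Plate all five on 50 μg/ml G418 alongside wild type and a resistant line, and exclude even faint growers. Keep only those with no nptII transcript by RT-PCR, controlled with actin and resistant-line RNA. Next, regenerate their protoplasts without plasmid, requiring healthy regeneration off the drug and no colonies on it. Experience with reuse is limited, so do this for every recipient. If background persists after further subculture, move to oxathiapiprolin.

Transform a passing line with fresh nptII plasmid and a complementing construct carrying synonymous changes at the old guide sites, since Cas9 and its guide may remain. Select at the same concentration. Provided the no-plasmid plates stay empty, purify colonies through single zoospores and genotype them. Before scoring growth, compare the restored transcript with wild type at its normal stage of expression, because correct insertions can be silent.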